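A broken DNA end can acquire a tail of new nucleotides and still be invisible. Microscopists count breaks by having an enzyme attach fluorescent nucleotides, but ordinary ones in the mixture probably get added much faster. Some tails stay dark, and the count comes out low.

Rapid test strips can also under-report. When one antibody serves for both detection and capture, adding more gold-labelled detector can fade the line, probably by filling the sites needed for capture. In each method, something added on purpose seems to take places that the signal depends on.

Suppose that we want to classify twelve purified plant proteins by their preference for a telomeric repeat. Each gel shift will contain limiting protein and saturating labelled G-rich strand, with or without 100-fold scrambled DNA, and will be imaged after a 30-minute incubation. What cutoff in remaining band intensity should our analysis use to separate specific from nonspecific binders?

The places at stake are now the proteins' binding sites, and scrambled DNA fills them invisibly, much as ordinary nucleotides fill tails. Its abundance makes up for weak binding. A protein with a twentyfold preference keeps only about 17% of its band, so an intuitive cutoff would misfile it. Unlike the other methods, this one also requires guessing the right target, and the C-rich strand might bind far better.

No cutoff on these gels can establish nonspecificity. Base the classification on affinities measured directly, for example by surface plasmon resonance, for both strands, the duplex and matched scrambles. Fit each protein titration for an apparent dissociation constant and compare the ratios, giving only a lower bound where binding is too weak to fit.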